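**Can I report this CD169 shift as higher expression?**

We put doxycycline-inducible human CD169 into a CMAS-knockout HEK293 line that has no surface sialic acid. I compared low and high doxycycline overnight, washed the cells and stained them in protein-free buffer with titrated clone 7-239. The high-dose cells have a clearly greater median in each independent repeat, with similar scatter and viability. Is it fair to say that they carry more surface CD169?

Yes, that is a fair reading.

The time to doubt 7-239 is when samples differ in sialylation, for instance before and after neuraminidase. Sialic acids on a cell can mask its CD169 from this clone, so their removal increases staining without adding protein. In that setting you would judge abundance with 7D2, which is much less sensitive to the effect.

Your host is a CMAS knockout without surface sialic acid. There are no such ligands to cover the receptor at either doxycycline dose, so unmasking cannot explain the difference. You do not need a neuraminidase arm or a second clone for this claim.

Analyze it in the ordinary way. Gate on live single cells, keep the detector settings and staining conditions identical, and make sure that the antibody is not limiting on the brightest sample. Subtract the matching background from each median, divide the high-dose value by the low-dose value, and show the spread across your independent repeats. Describe the result as a relative increase in surface CD169.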